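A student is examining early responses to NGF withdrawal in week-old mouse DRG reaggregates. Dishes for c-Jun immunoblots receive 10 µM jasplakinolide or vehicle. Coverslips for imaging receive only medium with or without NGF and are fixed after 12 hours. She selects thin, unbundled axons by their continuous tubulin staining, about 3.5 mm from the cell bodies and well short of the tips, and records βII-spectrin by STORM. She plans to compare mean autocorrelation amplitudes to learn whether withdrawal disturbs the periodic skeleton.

**1. When can periodicity alone mislead, and does that apply here?**

It misleads when spectrin is missing from parts of the axon, because skipping those parts hides damage and including them confuses absence with disorder. Such gaps can follow treatment with 10 µM jasplakinolide or arise during later degeneration, and coverage then needs its own measurement. Here, the drug went only into the immunoblot dishes. Twelve hours of withdrawal alone leaves spectrin coverage unchanged, so her planned comparison is appropriate.

**2. How should she carry it out?**

She should use the axons she has already imaged, since their distal position avoids the proximal region, where even healthy axons may show weak order. She bins localizations lengthwise at 10 nm, autocorrelates neighboring 1,900 nm segments, and averages the curves within each axon. She then subtracts the trough near 95 nm from the peak near 190 nm and compares the groups.

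**3. What would a lower amplitude without NGF mean?**

It would mean that spectrin has become less regularly arranged. She can report it directly as a loss of periodic organization caused by withdrawal.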